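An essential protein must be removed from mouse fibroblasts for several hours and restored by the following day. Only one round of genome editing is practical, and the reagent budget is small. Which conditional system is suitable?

I would use dTAG, knocking FKBP12 F36V into the endogenous gene. It needs only one edit because it uses the cell's own ubiquitin ligases, works in mouse cells, and often removes most of a protein within one to two hours. A few milligrams of compound will cover many experiments.

Use Cas9 and a donor carrying the 12 kDa tag, an HA epitope and a 2A-linked selection marker, at whichever terminus tolerates tagging. Screen clones by PCR and western blot for complete loss of untagged protein, since immortalised fibroblasts often carry extra alleles. Keep two or three clones with normal growth and protein levels.

Recovery is the weak point, because the compound can linger and the protein must be resynthesised. Titrate dTAG-13 from about 5 to 500 nM and use the lowest effective dose, trying dTAGV-1 if depletion is poor. Afterwards, wash three times with warm, serum-containing medium and change it again an hour later. Blot at 0, 4, 8 and 24 hours after washout, alongside DMSO controls and treated parental cells. If recovery stalls, lower the dose or try competing with an excess of a non-degrading FKBP12 F36V ligand.

If next-day recovery is an absolute requirement and you can deliver two components together, AID2 is the strongest alternative. It generally reverses more readily, using about 1 µM 5-Ph-IAA, but requires OsTIR1 F74G as well as the tag. That means co-integration during your single editing round, or lentiviral delivery if permitted.

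IMiD-responsive tags are small and use cheap drugs. The super-degron works with mouse cereblon for some targets only, so test your fusion from a plasmid before spending your edit. Start at about 10 nM iberdomide, since after 100 nM or more the protein can return briefly on washout and then fall again. Check at 3, 6 and 24 hours, as recovery may be incomplete even at the low dose. SMASh also needs just one edit, but only blocks accumulation of new protein, so it suits this schedule only if your target is very short-lived.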